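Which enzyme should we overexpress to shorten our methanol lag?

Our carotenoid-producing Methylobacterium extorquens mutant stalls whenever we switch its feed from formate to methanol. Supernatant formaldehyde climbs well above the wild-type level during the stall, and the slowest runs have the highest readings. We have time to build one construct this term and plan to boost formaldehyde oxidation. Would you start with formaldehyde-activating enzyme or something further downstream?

Best answer: Hold off on cloning until you know whether the cells contain excess formaldehyde. A mutant that sheds metabolites can give exactly your data, including the link with lag, while its internal pool and survival are ordinary. Your construct would then target a buildup that does not exist.

Repeat the switch with mutant and wild type at a starting OD600 of about 0.2, which provides measurable pellets during the stall. Keep lanthanides equal, because they can cut internal peaks to roughly a third. Withdraw a little over 5 mL every two to three hours until growth resumes, since the cells can peak hours ahead of the broth. Measure OD600 and viability, using colonies or an ATP assay validated against them.

Immediately centrifuge 5 mL at 16,000 × g and collect every drop of supernatant for Nash and formate assays. Take up the pellet in 25 mM Tris-HCl, pH 8.0, containing 150 mM NaCl. Note the volume, which should be small enough that wild type clearly exceeds the blank in a pilot. Give it five one-minute bead-beating rounds, each followed by two minutes on ice, then clarify by centrifugation.

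Combine 50 µL extract with 50 µL of 34 mM Purpald in NaOH in each of three wells. After 20 minutes, add a constant volume of 33 mM sodium periodate. Read at 550 nm alongside fresh 0.1–100 µM standards, including a spiked extract to check recovery.

Multiply extract concentration by resuspension volume, then divide by total cell volume, which is harvested cell number times mean volume from microscopy. Residual broth volume times broth concentration estimates carryover.

Faster formaldehyde removal is worth trying if the mutant exceeds wild type's transient spike while losing viability. If both measures are normal and external formate is also high, investigate carbon loss first. Either diagnosis is correlative, so neither guarantees a successful construct.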